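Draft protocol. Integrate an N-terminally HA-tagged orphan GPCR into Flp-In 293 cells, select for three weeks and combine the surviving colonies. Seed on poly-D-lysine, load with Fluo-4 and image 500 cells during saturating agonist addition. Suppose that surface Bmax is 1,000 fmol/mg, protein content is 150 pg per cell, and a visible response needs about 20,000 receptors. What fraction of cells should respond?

Comments. The question is how many individuals clear a threshold, but the only input is their average. An average can sit far above a threshold while much of the population sits below it, and selecting for survival doesn't exclude this.

The mean here is 0.602 × 1,000 × 150, or about 90,000 receptors, which invites the answer "nearly all". Yet half the cells could carry none and the rest 180,000. We would then expect twice as many responders as we got, and might blame dye loading.

Resistant cells sharing one integration site need not express like a clone. Depending on the receptor, a pool can be uniform or run from undetectable to very high. Neither the cause nor the frequency is known, so the prediction needs these additions:

1. For now, report the narrow case alongside stress tests with a quarter and a half of cells negative, keeping the mean at 90,000 and varying the expressers' coefficient of variation from 0.35 to 1.5.
2. Stain chilled live cells for HA, using parental cells to define background. Count by nuclei so that unstained cells are included.
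3. Scale the corrected intensities to average 90,000, and take the fraction above 20,000 as the prediction.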